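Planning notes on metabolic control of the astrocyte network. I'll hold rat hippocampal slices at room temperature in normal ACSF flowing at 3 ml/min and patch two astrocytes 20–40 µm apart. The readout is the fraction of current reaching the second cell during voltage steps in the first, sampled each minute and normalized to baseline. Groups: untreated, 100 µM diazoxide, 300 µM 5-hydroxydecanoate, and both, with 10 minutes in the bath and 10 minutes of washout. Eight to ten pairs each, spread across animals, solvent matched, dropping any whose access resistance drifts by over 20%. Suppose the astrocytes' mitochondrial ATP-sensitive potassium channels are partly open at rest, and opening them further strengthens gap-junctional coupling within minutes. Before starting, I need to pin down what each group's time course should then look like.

Expected time courses: untreated pairs should stay near 100% of baseline. Diazoxide should raise coupling over several minutes, with a return towards baseline during washout. 5-Hydroxydecanoate alone should lower coupling below baseline, then allow gradual recovery. With both drugs, the rise should be blunted or abolished, leaving the trace near baseline or, if block is nearly complete, close to the blocker-only trace. Recovery may be incomplete after 10 minutes.

The directions follow from the channels being partly open at rest. Diazoxide has room to open them further, while the blocker has resting activity to remove, so it should have an effect of its own provided that activity supports some of the baseline coupling. The combined trace depends on how fully the blocker opposes the opener, and need not cancel to exactly 100%. At 3 ml/min, allow roughly a minute or two for bath exchange, plus time for slice penetration and signalling at room temperature.

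Could recording drift imitate these changes? The transferred fraction is sensitive to access resistance, and whole-cell dialysis can cause slow rundown. However, unstable pairs are excluded, and all four groups share the same recording duration and solvent. Common drift would appear in untreated pairs and would not produce opposite changes timed to drug arrival. The design can go ahead as planned, comparing each group with untreated pairs over the last few minutes of application and again at the end of washout.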